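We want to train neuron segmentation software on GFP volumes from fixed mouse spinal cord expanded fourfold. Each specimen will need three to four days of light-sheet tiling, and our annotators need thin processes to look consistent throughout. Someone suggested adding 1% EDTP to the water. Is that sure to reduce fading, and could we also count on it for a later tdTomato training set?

Yes, for your GFP cords. In fourfold-expanded mouse spinal cord, EDTP (Quadrol) visibly reduces fading, and the signal looks even over three to four days of tiling. With water alone, late tiles are dimmer. Annotators could then overlook thin processes, and your software would learn those omissions as background.

Mix 1 g of EDTP with every 99 g of deionized water, and use it for both expansion and imaging. Measure specimen size, expansion factor and refractive index in that mixture so that your training volumes are correctly scaled. Illuminate gently, as the additive does not abolish bleaching.

For tdTomato, you would have to find out. Place adjacent slices in fresh water with and without EDTP. Holding settings constant, record the same fields at one hour and after a complete run's time and light. Divide the last reading by the first to exclude simple brightening, and adopt EDTP if the treated slices keep a greater share.

Start collecting the GFP set now, with EDTP from the first expansion bath onward.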